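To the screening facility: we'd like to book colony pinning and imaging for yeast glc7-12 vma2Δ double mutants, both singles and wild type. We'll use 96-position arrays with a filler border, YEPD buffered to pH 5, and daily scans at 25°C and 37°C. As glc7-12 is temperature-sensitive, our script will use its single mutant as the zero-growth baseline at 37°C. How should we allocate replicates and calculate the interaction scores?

Oversized colonies at the plate edge are the commonest concern with arrays, but your filler border takes care of those.

Before counting replicates, I'd look at the baseline, which assumes that a strain will behave on a special medium as it does on an ordinary one. Conditional lethality doesn't always survive such a move, and when a supposed zero grows, every value measured from it shifts.

Your zero is glc7-12, on plates made to favour V-ATPase mutants. Subtracting any growth it makes would push the other strains down, perhaps giving the double a negative size. It would also set the double's expected fitness to zero, so a real interaction could be dismissed. More replicates wouldn't repair that.

You should expect glc7-12 to grow at 37°C on these plates, though not necessarily to wild-type size. YEPD at pH 5 suppresses it, for reasons not yet known, while the double with a vma deletion grows very poorly.

Please book a short pilot first, with glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows on both at 37°C, we'll check the strain and our incubator. For the main run, I suggest four independent spores per genotype, isolated at 25°C, with all genotypes equally represented on every plate. Take the background from bare agar, express each fitness relative to wild type on that plate, and score the double against the product of the two measured single-mutant values.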